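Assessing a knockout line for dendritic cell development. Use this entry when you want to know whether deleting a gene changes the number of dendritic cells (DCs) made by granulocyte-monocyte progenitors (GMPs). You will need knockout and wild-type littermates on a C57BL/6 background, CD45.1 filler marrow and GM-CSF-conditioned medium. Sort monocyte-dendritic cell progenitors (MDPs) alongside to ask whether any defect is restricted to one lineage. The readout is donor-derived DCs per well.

1. Harvest MDP wells around day 7, because their DCs peak within a week.
2. Leave GMP wells running. Their DCs peak after the second week, so even wild-type wells look poor on day 7, which can hide a defect.
3. Renew half the GM-CSF medium every three to four days to sustain them.
4. Allow about three weeks. Day 21 is serviceable, although the exact peak day isn't established.
5. Count live CD45.2+ CD11c+ MHC II-high cells from both GMP genotypes on that same day, and base your verdict on those counts.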